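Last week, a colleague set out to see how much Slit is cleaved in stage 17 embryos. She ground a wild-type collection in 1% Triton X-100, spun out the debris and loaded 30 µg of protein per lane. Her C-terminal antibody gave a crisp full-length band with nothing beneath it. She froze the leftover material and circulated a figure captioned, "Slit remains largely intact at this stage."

The caption goes beyond the blot, because recovering intact Slit does not show that its fragments were extracted. After inspecting the uncropped image, she can write: "Full-length Slit, but no C-terminal fragment near 40 or 80 kDa, was detected under our extraction conditions. Because fragment recovery was not tested, this absence does not indicate the extent of cleavage."

Both positions matter because findings vary by lab, and nobody knows why. The fragment may run plainly at 80 kDa without collagenase, or seldom show until digestion uncovers it at 40 kDa. She needs to check her own preparation.

Her most useful next step is an N-terminal blot, where a band around 150 kDa would indicate cleavage. She should then extract the frozen debris in hot SDS, gently dissociate fresh embryos, and blot both that extract and the dissociation medium. Washed cells should receive about 0.9 mg/mL type VII collagenase, or PBS alone, for 20 minutes at room temperature before she blots supernatants and pellets. A digestion-dependent band would fit matrix retention, unless the enzyme also makes it from soluble full-length Slit.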